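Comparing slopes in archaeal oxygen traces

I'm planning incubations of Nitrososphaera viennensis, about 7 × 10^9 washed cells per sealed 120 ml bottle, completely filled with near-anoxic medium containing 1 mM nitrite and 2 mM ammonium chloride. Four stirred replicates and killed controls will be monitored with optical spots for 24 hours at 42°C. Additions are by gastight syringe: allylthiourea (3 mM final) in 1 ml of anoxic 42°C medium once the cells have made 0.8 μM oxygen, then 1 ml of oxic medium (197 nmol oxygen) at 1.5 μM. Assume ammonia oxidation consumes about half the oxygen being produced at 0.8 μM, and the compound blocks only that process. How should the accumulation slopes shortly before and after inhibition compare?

Your spots record the balance of oxygen production and consumption. If production is P and ammonia oxidation removes half of it at 0.8 μM, the trace initially rises at 0.5P. Blocking only that consumption leaves a slope of P, provided other sinks are small.

The injection could change the trace independently of the inhibitor, but its likely effects are modest. Adding 1 ml to 120 ml dilutes the cells by less than 1%, and anoxic medium at 42°C should cause little thermal or chemical disturbance in an already stirred bottle. Even if the carrier picked up 5% of the oxygen in your oxic medium, it would add only about 0.08 μM. That would appear as a step, whereas mimicking a doubled slope would require a continuing leak as large as the original net accumulation. This is unlikely with gastight handling and would show in identically injected killed controls.

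The later oxic addition is much larger, since 197 nmol in 120 ml adds about 1.6 μM and takes the bottle from 1.5 to roughly 3.1 μM. Including that jump in a fit would badly inflate the slope, but it comes after a further 0.7 μM of accumulation, leaving you a separate window for the comparison.

You should see oxygen accumulate about twice as fast shortly after allylthiourea as shortly before it. Fit each bottle just below 0.8 μM, skip the brief period of mixing and inhibitor onset, and fit again before the oxic addition, correcting for any drift in the killed controls. Keep both windows close to the injection, because consumption depends on oxygen concentration and production may change over hours. Under your assumptions, the difference between the slopes estimates the oxygen that ammonia oxidation had been consuming, with gross production unchanged.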